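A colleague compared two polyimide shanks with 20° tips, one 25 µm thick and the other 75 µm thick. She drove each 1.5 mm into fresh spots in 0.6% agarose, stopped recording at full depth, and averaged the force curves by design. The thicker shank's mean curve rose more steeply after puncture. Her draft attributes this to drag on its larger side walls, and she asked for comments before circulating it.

The drag explanation is premature, because thickness can change how agarose fractures. A thin, pointed shank tends to cut a straight crack with little further rise in force. Near 75 µm, the same point may instead produce branching cones and compress the gel beneath it, making the slope tens of times steeper. Her mean curve could blend both behaviors.

She should return to the individual traces and divide each slope after puncture by the slope before it. Ratios below about 0.3 suggest straight cracks in short insertions like these. Higher ratios could mean cones or friction, so the essential addition is video. She should repeat the insertions with DiI at 2 mg/mL in ethanol, allow a few seconds for it to enter the cracks, and group trials by the pattern seen before averaging.

She should also keep recording during retraction, since a substantial pull would support friction or adhesion. Sharp probes behave inconsistently between laboratories, so she needs to confirm the pattern in her own gel, even for the thinner design.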